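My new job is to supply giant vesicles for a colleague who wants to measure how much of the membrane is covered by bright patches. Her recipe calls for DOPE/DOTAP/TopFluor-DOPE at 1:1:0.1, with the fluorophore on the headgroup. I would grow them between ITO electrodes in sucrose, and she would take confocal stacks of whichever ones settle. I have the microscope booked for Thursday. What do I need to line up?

The first thing to reserve is a chiller. With this recipe, an ordinary room-temperature run would leave her nothing to image. I could add plasma treatment and drive the field harder and faster, but that alone would buy only a few multivesicular objects that never settle. GUVs appear when the chamber is cooled.

So I need 3 ± 1 °C, held for three hours, and more AC amplitude and a higher frequency than I'd use for DOPC. I'll dry the film on nitrogen-plasma-cleaned slides and swell it in 150 mM sucrose. Her microscope needs no cooling, since finished vesicles can be viewed at room temperature. They'll go into osmotically matched glucose on avidin-coated glass and get half an hour at 20 °C to sink.

I should tell her to expect ring-like patches and membranes that don't visibly flicker, so she doesn't discard a good batch.

The amplitude may take a few tries. I'll do the first cold run on Monday and turn it up each day until enough vesicles settle for her stacks.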